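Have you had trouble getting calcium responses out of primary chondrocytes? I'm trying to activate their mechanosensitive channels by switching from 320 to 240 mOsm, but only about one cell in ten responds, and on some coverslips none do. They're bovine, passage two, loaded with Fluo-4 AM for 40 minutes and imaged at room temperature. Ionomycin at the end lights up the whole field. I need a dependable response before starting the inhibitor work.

Patchy responses are common with a mild shock at room temperature. I'd first try 320 to about 160 mOsm at 37°C, since TRPV4, the main osmotic sensor in chondrocytes, responds much better warm. Ionomycin shows that the dye works, but says little about the channels.

1. Warm both the stage and the solutions, then compare 240, 200 and 160 mOsm on separate coverslips. Keep calcium at 1.5 to 2 mM, ideally by using one low-salt buffer and varying only mannitol. Exchange within seconds, image every two seconds for ten minutes, and include an isotonic exchange to control for flow.

2. Apply 100 nM GSK1016790A, a TRPV4 agonist, to a sister coverslip. If most cells respond, keep optimizing the shock. If few do, suspect dedifferentiation, which is already under way by passage two. Switch to unpassaged cells within a few days of isolation, or recover yours in alginate for one to two weeks.

3. If responses are present but small, reduce Fluo-4 to about 2 µM for 30 minutes, then allow 20 minutes for de-esterification, since excess dye buffers transients.

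Before starting inhibitors, aim for a majority responding across two isolations and confirm block with 10 µM GSK205. If your target is Piezo1, use indentation instead, with 5 to 10 µM Yoda1 as the positive control.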